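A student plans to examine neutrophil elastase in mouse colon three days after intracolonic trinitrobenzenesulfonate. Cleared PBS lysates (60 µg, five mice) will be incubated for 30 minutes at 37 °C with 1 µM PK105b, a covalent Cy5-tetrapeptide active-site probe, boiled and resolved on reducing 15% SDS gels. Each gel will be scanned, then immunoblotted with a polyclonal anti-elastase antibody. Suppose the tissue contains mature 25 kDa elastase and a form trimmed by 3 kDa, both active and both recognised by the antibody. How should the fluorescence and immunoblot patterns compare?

The two readouts detect different features of the same molecules. Fluorescence requires a working active site, whereas the antibody detects elastase protein regardless of activity. Both forms meet both requirements, and the covalent label survives boiling and reduction. A 15% gel should separate 25 kDa from 22 kDa.

Could the probe itself create the lower band? It adds roughly 1 to 2 kDa, which should leave migration little changed or slightly slower. To mimic trimming, it would have to make the protein run 3 kDa lighter despite that added mass. It also inactivates the enzyme it binds, so it should suppress self-cleavage. This explanation is unlikely, and a lysate incubated without probe should show the same lower immunoblot band. Modification of one buried serine is also unlikely to impair recognition by a polyclonal antibody.

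Such probes are characterised on purified proteases and neutrophil material, where clean interpretation relies on elastase being the dominant reactive enzyme of its size. Inflamed colon supplies plenty of neutrophils, but it can also contain proteinase 3 and pancreatic proteases from the lumen. These could add fluorescence in the same region. They would have to rival the elastase signal to obscure the pattern, which is less likely in well-flushed, acutely inflamed tissue, and they would not remove either elastase band. Anti-elastase immunoprecipitation would resolve any doubtful assignment.

The fluorescence scan and immunoblot should therefore show matching doublets, at about 25 and 22 kDa, with both immunoreactive bands carrying Cy5. Their relative intensities should be broadly similar if the forms have similar active fractions and antibody recognition, although exact agreement is not required. The blot should be developed by chemiluminescence or in a channel separate from Cy5. Any additional fluorescence-only bands would suggest other proteases, while blot-only bands could represent inactive or inhibitor-bound elastase.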